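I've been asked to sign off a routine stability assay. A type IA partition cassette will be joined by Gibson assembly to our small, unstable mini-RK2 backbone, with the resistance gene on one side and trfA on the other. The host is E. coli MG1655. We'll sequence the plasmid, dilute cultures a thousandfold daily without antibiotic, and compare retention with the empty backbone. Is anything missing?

The passaging is fine, at about ten generations per transfer. What I can't assume is that the two backbones will behave alike just because their sequences match. One will carry a site from which protein spills onto adjoining DNA, and genes under such a coating can be expressed poorly. The comparison would then include two changes, possibly pulling in opposite directions.

For us, that means ParB improving segregation while perhaps muting trfA or resistance. Retention would understate the cassette's ability, and with a flawless sequence in hand we'd confidently call it inactive.

I'll ask for a revised construct, with a symmetric, high-affinity lac operator at each junction and parS inside the pair. LacI sitting there probably stops ParB from getting out. Could MG1655's own lacI provide enough? It makes very little repressor, and operators without an additional source can leave a good cassette looking like no cassette. So lacIq goes on the backbone, and IPTG and lactose stay out of the medium. As the evidence for this fix is slim, I'll also want versions lacking lacIq, and a matched empty vector for each. I'll approve the assay with those four plasmids, in triplicate, sampled at 0, 20 and 40 generations.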